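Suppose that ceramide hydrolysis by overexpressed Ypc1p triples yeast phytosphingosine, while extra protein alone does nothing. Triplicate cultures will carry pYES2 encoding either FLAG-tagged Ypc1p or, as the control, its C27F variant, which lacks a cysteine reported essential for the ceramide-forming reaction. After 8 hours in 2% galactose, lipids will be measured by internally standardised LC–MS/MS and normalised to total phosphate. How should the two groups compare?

Your prediction turns on whether a mutation known to block ceramide formation also blocks hydrolysis. If C27F still hydrolysed ceramide, both groups would gain phytosphingosine and the contrast would shrink. With a proportional response, half the normal activity would turn a threefold difference into 1.5-fold. However, Ypc1p's ceramide-forming reaction is simply hydrolysis run backwards, using free fatty acid and the same catalytic machinery. Replacing an essential cysteine with bulky phenylalanine should therefore disable both directions. Even 10% residual activity would leave a ratio of roughly 2.5.

The mutant might also fold poorly and accumulate to a lower level. That would matter if protein load itself altered phytosphingosine, but you have supposed that it does not. An inactive protein then gives the same baseline whether it is abundant or scarce. A FLAG blot will document expression, but a mismatch would not change this prediction.

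You should expect the wild-type Ypc1p cultures to contain about three times as much phytosphingosine per unit phosphate as the C27F cultures. The latter should stay near the level of equivalently galactose-treated cells without overexpression, and endogenous ceramidase activity is already included in that baseline. C27F is a reasonable control for this comparison.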